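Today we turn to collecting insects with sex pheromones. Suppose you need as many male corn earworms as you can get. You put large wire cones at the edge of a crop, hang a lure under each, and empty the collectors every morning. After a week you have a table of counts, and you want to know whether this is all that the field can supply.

A quick reading would blame low counts on scarce moths, when the traps may simply be hard to see. Males apparently use brightness contrast along with pheromone, and dull wire offers little against foliage. So dress both cone and collector in white cheesecloth, or yellow, and leave the passage open. You might gain a modest amount, or you might multiply your catch several times. You might even beat white nylon traps, though that is less certain. Find out in your own field: replicate covered and uncovered traps, bait them alike, rotate them nightly, and compare their shares of each night's catch.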